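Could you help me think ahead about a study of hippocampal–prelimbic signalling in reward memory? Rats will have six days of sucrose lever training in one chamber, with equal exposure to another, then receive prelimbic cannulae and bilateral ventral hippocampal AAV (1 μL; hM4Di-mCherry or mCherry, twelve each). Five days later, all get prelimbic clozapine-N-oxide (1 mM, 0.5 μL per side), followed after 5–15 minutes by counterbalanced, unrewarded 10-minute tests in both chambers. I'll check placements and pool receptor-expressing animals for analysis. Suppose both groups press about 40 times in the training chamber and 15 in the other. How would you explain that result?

Forty presses against fifteen tells me that the rats discriminate the chambers and that CNO did nothing extra in the hM4Di group. If I concluded that the pathway was dispensable and was wrong, which step would have failed unseen? Placement checks and mCherry controls cannot tell me whether working receptor was beneath the cannulae on test day.

I first wonder whether pooling weak and strong expressers diluted an effect. But if even half the rats responded, I'd expect about half the effect to survive. Matching means suggest something common to all of them.

The five-day interval fits. Conventional AAV must uncoat, become double-stranded and build up expression, and the receptor must then travel many millimetres and accumulate at prelimbic terminals. Cell bodies may show some label within a week, but terminal silencing usually needs roughly four to eight weeks. Even my best expressers would probably have too little, so analysing them separately wouldn't help. Histology could also falsely reassure me, because expression keeps rising between testing and perfusion.

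I'd therefore read this as normal context-dependent pressing in two effectively unsilenced groups, which says little about the pathway's role. I'd inject the virus first and schedule training so that testing falls about six weeks later, keeping the training-to-test gap short. I'd also confirm tagged receptor in prelimbic axons at that time point and, ideally, show in a few separate rats that CNO suppresses hippocampally evoked prelimbic responses.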